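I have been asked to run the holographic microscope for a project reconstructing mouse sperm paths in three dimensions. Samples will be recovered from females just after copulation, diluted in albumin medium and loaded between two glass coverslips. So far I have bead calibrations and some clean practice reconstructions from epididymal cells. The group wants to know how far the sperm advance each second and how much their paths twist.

These trajectories arise from locating a head in successive frames, whether it is travelling or anchored. Most fresh ejaculated mouse sperm anchor to glass even in albumin, so I could end up reconstructing tethered wobbles, and discarding those might leave an atypical subset. I will dry a film of 0.5–1% agarose onto both coverslips. Since that surface is unproven here, I will compare it with bare glass using one fresh ejaculate, as my practice cells hardly adhere. I want attachment down to roughly a tenth or less, with tails beating normally.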